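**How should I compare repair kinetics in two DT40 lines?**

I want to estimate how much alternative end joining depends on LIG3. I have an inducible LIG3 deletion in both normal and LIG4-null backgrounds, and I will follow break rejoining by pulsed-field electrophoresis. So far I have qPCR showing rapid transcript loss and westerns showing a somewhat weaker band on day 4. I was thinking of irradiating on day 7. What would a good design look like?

In these cells, the LIG3 band can outlast LIG3 activity by many days. Extract ligation collapses by days 2 to 3, and apoptosis begins around day 4, so on day 7 you would be studying dying cells. Choose your day by activity, even if the band is still obvious.

Plain whole-cell extract is enough. Under the conditions below, plasmid joining mainly reports LIG3, so you can skip immunoprecipitation.

1. Collect induced and uninduced cells from both lines daily through day 5, plus day 3.5, and score apoptosis each time.
2. Freeze and thaw three times in hypotonic buffer, extract with 500 mM KCl, clarify, and dialyze.
3. Combine 0.5 to 2 µg of extract with 50 ng of linearized, cohesive-ended plasmid in 20 µl of 20 mM HEPES at pH 7.5, 80 mM KCl, 10 mM MgCl2, 1 mM ATP, and 1 mM DTT. Leave for one hour at 25°C.
4. Deproteinize, run an agarose gel, and calculate products/(products + linear substrate), including circles, dimers, and multimers. Read residual activity against dilutions of control extract.
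5. Check that depleted extract stays inactive at 5 µg as well as 0.5 µg, and that about 5 ng of purified LIG3 restores joining. Confirm by nick ligation of labeled oligo(dT) on poly(dA).
6. Irradiate after activity bottoms out and before apoptosis climbs, usually on days 3 and 3.5.

Cells with inactive extracts may repair normally, because LIG4 handles most breaks and LIG1 supports alternative joining. Your LIG4-null line is therefore the informative one. Small late defects could be early apoptosis, and normal repair could rely on trace LIG3, so confirm in null cells rescued by another mitochondrially targeted ligase.

The mismatch is unexplained, comes from one system and one antibody, and has mixed support elsewhere. Let your own time course decide, and recheck specificity with ligase-deficient extracts if you change conditions.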